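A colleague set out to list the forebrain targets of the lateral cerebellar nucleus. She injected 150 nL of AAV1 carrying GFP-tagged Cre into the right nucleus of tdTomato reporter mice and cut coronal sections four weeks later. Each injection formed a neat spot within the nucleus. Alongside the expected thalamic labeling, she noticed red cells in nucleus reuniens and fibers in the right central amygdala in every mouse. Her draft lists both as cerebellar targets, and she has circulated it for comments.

An injection spot can look contained even when virus has infected neurons elsewhere. Fluid tends to follow white matter, and the superior cerebellar peduncle leads from her injection site through the parabrachial nucleus, which projects to both reuniens and the amygdala. Very little Cre fully activates the reporter, so parabrachial targets would look just like cerebellar ones. Agreement between mice is no protection, because the leak can recur each time.

Before listing either region, she should do the following.

1. Follow the peduncle rostrally and examine the whole right parabrachial nucleus, including its external lateral part. Check the neighboring cerebellar, vestibular, and cochlear nuclei too.

2. Image GFP in parabrachial cells, the injection core, and ventrolateral thalamus at identical settings. This matters most, since genuine cerebellar input also turns parabrachial cells red. As a rough guide, weak nuclear GFP like that in thalamus suggests transsynaptic labeling, while core-like brightness suggests direct infection.

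3. Survey parabrachial targets. Reuniens cells, dense ipsilateral central and basomedial amygdala fibers, and possibly suprachiasmatic cells are warnings.

4. Exclude mice with substantial parabrachial infection or robust labeling of those pathways. Record trace infection in the rest, and see whether each unexpected target varies with it.

5. Compare the map with conventional tracing. Contralateral red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus should dominate. Stray cortical or striatal somata may reflect passage across two synapses, and area postrema cells may reflect blood-borne virus.

6. Make any new injections smaller and more dorsal, accepting that they may miss real targets.

The evidence for leakage is limited and qualitative, the route is inferred, and no safe volume or exclusion threshold has been validated. Her two projections could still exist. She should report them as unresolved, possibly reflecting leakage, until an independent test such as retrograde tracing from each region confirms them.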